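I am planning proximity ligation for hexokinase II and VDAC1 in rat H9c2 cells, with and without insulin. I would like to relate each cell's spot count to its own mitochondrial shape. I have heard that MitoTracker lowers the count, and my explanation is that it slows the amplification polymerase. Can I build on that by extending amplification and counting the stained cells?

I would not build on it. Interference with amplification is possible, but the reported drop could also come partly or wholly from comparing single planes of stained cells with projections of unstained ones. Longer amplification would not recover spots outside the imaged plane. The drop is of unknown size and comes from bench experience with Red CM-H2XRos and green Duolink detection of IF1 and β-F1-ATPase in human HCT116 cells, so check your rat system directly.

1. Seed dye and vehicle coverslips, both with and without insulin. Include dye-free controls omitting a primary antibody and, ideally, cells without one target.
2. Load the live dye group with 500 nM MitoTracker Red CM-H2XRos for 30 minutes.
3. Fix all coverslips in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Run blocking, overnight primaries, PLUS and MINUS probes, ligation and standard amplification together, and mount with DAPI.
4. Acquire whole-cell stacks with identical settings for both groups. This matters most, since it removes depth from the comparison. Count maximum projections at one threshold taken from the negative controls, and divide by nuclei.
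5. For each condition, calculate fractional loss = 1 − (stained spots per cell ÷ unstained spots per cell). Ideally, run the experiment three times.
6. Assess location in single planes to avoid false overlap. Measure mitochondrial content, by immunostaining if membrane potential differs, and also report mean spots over mean content if content changes.

Pair count with shape in stained cells only if the loss is small beside the insulin effect and similar in both conditions. Should the dye fail, a TOMM20 antibody counterstain is the first thing to try, with the same check.

Keep your normal amplification time. Until a counterstain passes, take the precaution of counting dye-free cells and showing location on parallel stained coverslips.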